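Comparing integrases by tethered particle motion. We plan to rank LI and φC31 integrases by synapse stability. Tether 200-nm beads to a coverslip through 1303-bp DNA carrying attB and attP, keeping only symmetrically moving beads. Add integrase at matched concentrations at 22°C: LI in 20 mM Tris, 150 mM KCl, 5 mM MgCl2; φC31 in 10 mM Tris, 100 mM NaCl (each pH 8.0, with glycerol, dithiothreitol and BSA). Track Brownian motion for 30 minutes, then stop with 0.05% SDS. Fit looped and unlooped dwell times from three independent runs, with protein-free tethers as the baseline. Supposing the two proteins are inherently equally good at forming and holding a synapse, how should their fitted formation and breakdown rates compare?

Two equally capable integrases, at the same concentration and temperature on the same DNA, would be expected to give formation and breakdown rates that agree within run-to-run error. That assumes they also share a solution environment, and here each has its own buffer.

LI is at roughly 175 mM ionic strength with 5 mM magnesium, while φC31 is at roughly 105 mM with none. Protein-DNA binding is often steeply salt dependent, so this gap could plausibly shift rates severalfold. Higher salt tends to weaken binding, while magnesium screens DNA charge and can favour looping. We cannot assume these effects cancel, or predict which wins. Protein-free tethers only establish baseline bead motion, and three runs repeat the same bias.

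The fitted rates may therefore differ even if the proteins are equally good, and this design cannot rank their inherent synapse stability. We should run both in one buffer that supports both activities, or ideally each in both buffers, and compare rates only within a buffer.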